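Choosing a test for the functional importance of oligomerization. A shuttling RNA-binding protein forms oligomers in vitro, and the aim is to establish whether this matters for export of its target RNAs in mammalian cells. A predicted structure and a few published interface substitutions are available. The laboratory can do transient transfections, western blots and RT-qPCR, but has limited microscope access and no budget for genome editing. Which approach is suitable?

A transient reporter assay comparing wild type with interface mutants is the best fit.

1. Choose two or three substitutions away from predicted RNA-binding and transport signals, with empty vector and an export-defective mutant as controls.
2. If the protein is endogenous, deplete it with siRNA and express resistant constructs at near-native levels.
3. After 24 to 48 hours, measure nuclear and cytoplasmic target RNA by RT-qPCR. Blot the fractions to check purity, expression and localization without microscopy.
4. Confirm lost self-association by co-immunoprecipitation with RNase, and test RNA binding by immunoprecipitation and RT-qPCR.

Reduced export by several mutants that still bind RNA supports a direct requirement. If binding also falls, add MS2 tethering to bypass it. Rescue by a fused oligomerization domain strengthens the case, although failed rescue is inconclusive.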